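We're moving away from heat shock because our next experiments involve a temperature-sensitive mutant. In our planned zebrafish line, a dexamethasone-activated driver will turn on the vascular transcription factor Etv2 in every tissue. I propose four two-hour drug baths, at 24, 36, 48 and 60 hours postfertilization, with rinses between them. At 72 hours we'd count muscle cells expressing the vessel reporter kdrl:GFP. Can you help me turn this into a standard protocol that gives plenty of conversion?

Put a single-bath group into your first experiment before committing to four. In the zebrafish line with body-wide, heat-inducible Etv2, one induction at 24 hours produces reporter-positive muscle fibers, but four inductions 12 hours apart leave none at 72 hours. Those embryos also have dimmer native vessels and swelling around the heart. Heat alone does not cause those defects, so changing the trigger is no assurance of safety.

It remains to be shown whether a drug-controlled line loses the response too. If yours does, four baths would make a working construct look useless. On the other hand, days of continuous ETV2 yield early vessel cells in some human cultures, so let a direct comparison decide.

1. Split one clutch into groups receiving zero, one, two or four baths, with matched solvent and rinsing. Treat siblings lacking inducible Etv2 identically, since dexamethasone has effects of its own.
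2. Begin all induced groups together, no later than 24 hours. In the heat-inducible line, muscle responsiveness falls from 22 to 30 hours and then ends, and your driver will need time to act.
3. Keep the embryos at 28.5°C, and avoid anything that blocks the growth factor VEGF, which supports the survival and maturation of converted cells.
4. At 36, 48 and 72 hours, count green cells outside native vessels. Include those that have lost the shape of a fiber.
5. At each count, score native vessels, circulation and swelling.
6. Assess each group 48 hours after its final bath as well. For four baths, that means about 108 hours.

Should four baths match one for conversion and health, take whichever suits you. Should the signal fade and later return, build in more recovery time. A lasting loss in sick embryos calls for one bath, or a trial of weaker or muscle-only induction. With a lasting loss in healthy embryos, write one bath into the protocol.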